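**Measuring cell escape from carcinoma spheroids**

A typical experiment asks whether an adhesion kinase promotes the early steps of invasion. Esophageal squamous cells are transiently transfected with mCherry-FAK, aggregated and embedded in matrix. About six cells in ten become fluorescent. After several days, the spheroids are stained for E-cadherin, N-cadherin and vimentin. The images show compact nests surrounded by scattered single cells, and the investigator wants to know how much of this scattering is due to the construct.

Take every baseline from separate spheroids transfected with mCherry alone, matched for size and transfection efficiency. Nonfluorescent cells in a test spheroid are exposed to their expressing neighbors through contacts, matrix and medium. Detachment and a partial mesenchymal transition can appear mainly in these cells, so using them as the reference can give an effect the wrong sign.

Record the reporter status and position of each cell, and define D as the number detached divided by the number counted. Within each independent transfection, calculate D(test) − D(control) for the whole population, then for positive cells, then for negative cells. The first difference tells whether the construct promotes scattering, and the others locate the response. Differences remain usable even when no control cells detach.

Treat the three stains likewise, comparing equivalent positions under identical imaging settings. Retained E-cadherin does not exclude a partial transition, which is why the other two markers matter.

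Evidence that FAK acts on neighbors is largely qualitative. To distinguish such action from transgene loss, add separately labeled, never-transfected cells to both kinds of spheroid and score them.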